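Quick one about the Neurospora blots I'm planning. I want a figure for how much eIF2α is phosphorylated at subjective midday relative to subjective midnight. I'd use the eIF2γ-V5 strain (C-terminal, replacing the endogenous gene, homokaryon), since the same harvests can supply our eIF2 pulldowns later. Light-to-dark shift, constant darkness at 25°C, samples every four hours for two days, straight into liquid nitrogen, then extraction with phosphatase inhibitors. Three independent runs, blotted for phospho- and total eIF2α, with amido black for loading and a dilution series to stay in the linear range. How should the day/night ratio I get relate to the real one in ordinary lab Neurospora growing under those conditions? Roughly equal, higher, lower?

Roughly equal, within the scatter of the blots.

The one thing separating your strain from an ordinary one is the tag, and since it sits in the same complex as eIF2α, it's fair to ask whether it could shift phosphorylation. But eIF2γ is essential, and in a homokaryon the tagged copy is the only one, so it is already supporting the cell's translation initiation. V5 is only 14 residues, the gene is at its own locus, and the serine you're measuring is on a different, untagged subunit. Viability doesn't exclude a subtle effect, but anything that scaled phosphorylation by a similar factor at both times would cancel in your ratio. To mislead you, the tag would have to act differently by day and night, disturb the clock, or push phosphorylation towards a floor or ceiling. Nothing you describe suggests that, so I'd use the strain and keep the harvests for the pulldowns.

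The rest of the design suits the question. Immediate freezing and phosphatase inhibitors preserve the phosphorylation state, total eIF2α corrects for changes in protein abundance, and the dilution series keeps saturation from compressing the difference. The two antibodies' different affinities also cancel when you compare time points on the same blot.

For the figure, take the light-to-dark shift as CT12 and allow for a period of about 22 hours. That puts subjective midnight at roughly 5.5 and 27.5 hours in darkness, and midday at roughly 16.5 and 38.5 hours. Calculate phospho/total for each sample, then use the nearest time points or a fitted curve to get midday over midnight for each run. Report the geometric mean of the three ratios with their spread as your estimate for ordinary Neurospora under those conditions.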